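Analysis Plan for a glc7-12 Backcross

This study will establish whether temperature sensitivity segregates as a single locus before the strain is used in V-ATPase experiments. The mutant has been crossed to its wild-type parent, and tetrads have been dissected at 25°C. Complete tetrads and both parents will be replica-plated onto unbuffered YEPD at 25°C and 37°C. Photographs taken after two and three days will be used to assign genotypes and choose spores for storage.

Spores that grow at 25°C but fail at 37°C will be scored as glc7-12. That rule would be unsafe on YEPD buffered to pH 5, which permits the single mutant to grow at 37°C while its vma double mutant grows very poorly. Because these plates are unbuffered, standard scoring applies without adjustment.

Two sensitive and two resistant spores per tetrad will be taken as support for a single locus. Growth of the mutant parent at 37°C will prompt a check of the strain and incubator. Selected spores will be stored from the 25°C plates.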